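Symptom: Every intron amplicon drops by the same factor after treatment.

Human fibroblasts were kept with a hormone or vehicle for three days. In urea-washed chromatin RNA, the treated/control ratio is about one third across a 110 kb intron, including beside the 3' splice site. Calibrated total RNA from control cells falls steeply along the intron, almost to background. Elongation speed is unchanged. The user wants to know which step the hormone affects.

Read the control's total RNA profile first. Its steep fall shows that lariats are cleared much faster than polymerase travels, as is usual in long human introns. Flat chromatin ratios can conceal faster splicing when retained, slowly degraded lariats add enough 3' signal to cancel the nascent gradient. That calls for fitting both RNA fractions with a lariat term, but here there is too little lariat signal for cancellation.

Use the ordinary interpretation. Average the ratios within each replicate, calculate uncertainty across replicates, and report roughly threefold lower productive initiation.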